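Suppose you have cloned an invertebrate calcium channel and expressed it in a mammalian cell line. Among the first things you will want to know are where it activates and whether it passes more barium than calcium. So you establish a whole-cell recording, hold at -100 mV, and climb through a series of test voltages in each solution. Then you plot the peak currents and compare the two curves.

You have just assumed that each pulse leaves the next one unaffected. Usually, with enough rest, that is fair. But in a few channels, notably Trichoplax CaV2, barium current gets smaller as you keep pulsing. Your later voltages are shortchanged, distorting both the curve and the barium-to-calcium ratio.

Your instinct will be to wait longer. With the Trichoplax channel, even sixty seconds at -100 mV fails. What works is to take the membrane to -200 mV for fifty milliseconds and then jump directly to the test voltage. Do that on every sweep, in both ions, starting with thirty seconds between sweeps, and keep an eye on your seal.

We do not know why this works, so test it on your own channel. Repeat one step, say to +10 mV. If the peaks are steady, you need no prepulse. If only barium fades, double the interval to check for accumulated inactivation, and use a barium-only bath to exclude mixing effects. Then see whether the prepulse steadies it. If it does not, or calcium fades too, suspect something else.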